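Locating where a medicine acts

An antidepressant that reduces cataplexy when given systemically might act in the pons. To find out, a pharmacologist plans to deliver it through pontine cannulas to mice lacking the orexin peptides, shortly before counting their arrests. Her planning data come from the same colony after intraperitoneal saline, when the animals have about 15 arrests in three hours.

Plan for fewer than one arrest per vehicle session, and raise that rate before testing suppression. Intraperitoneal saline spares arrests, but pontine cannulation with a recent infusion can cut them roughly twentyfold. From so low a count, large increases remain visible while even an effective medicine may appear inert, wrongly ruling out the pons. The estimate is tentative and borrowed from mice lacking orexin receptors, so check this strain before surgery, after recovery and after vehicle. Longer recovery and remote infusion are worth piloting, although neither is proven to help.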